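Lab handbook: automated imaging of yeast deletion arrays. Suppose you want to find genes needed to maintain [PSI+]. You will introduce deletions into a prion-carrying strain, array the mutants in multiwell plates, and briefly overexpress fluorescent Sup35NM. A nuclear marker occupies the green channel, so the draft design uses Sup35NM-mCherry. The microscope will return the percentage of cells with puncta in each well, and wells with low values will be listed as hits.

Use Sup35NM-TagRFP-T with a Leu-Asp linker as the red reporter. With mCherry, [PSI+] cells usually look diffuse, so mutants that retain the prion would flood the hit list.

1. Compare TagRFP-T with Sup35NM-GFP in known [PSI+] and [psi-][pin-] strains lacking the green marker. Require foci about as often as GFP in the positive and diffuse signal in the negative. TagRFP-T's support comes from images in one background, and functional tests cannot substitute, because mCherry passes them.
2. If neither reporter gives foci, check induction and the control's status, since either could be at fault.
3. Put matched controls on every plate, because a low percentage means something only beside a working positive. For CUP1 constructs, induce with 50 µM copper sulfate.
4. Include [psi-][PIN+] wells, because both reporters can generate new rings or dots.
5. Confirm hits in uninduced cells, since both reporters can induce [PSI+] and increase its toxicity. With a suitable nonsense marker, suppression lost after three passages on 4 mM guanidine hydrochloride shows that the prion was still present.
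6. Retest mCherry-only hits with GFP before listing them, because they do not establish loss.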